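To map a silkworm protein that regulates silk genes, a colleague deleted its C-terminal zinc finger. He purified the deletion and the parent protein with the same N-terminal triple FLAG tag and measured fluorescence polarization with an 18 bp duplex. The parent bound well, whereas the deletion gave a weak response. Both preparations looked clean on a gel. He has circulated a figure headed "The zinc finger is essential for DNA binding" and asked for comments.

Most people would first check that the tagged parent binds as well as the untagged parent. That control can pass while the heading is still wrong. Suppose the protein also grips DNA through a basic patch near its N terminus, and the tag interferes with that patch. The parent holds on through its finger and looks healthy. The deletion has lost both contacts, and the finger gets all the blame. The control therefore has to include the deletion.

I recommend the following work, of which the second and third steps matter most.

1. Run a prediction of DNA-binding residues over the entire protein, ends included, and place tags away from likely contacts.
2. Remake both proteins with a cleavable tag. After digestion, separate them from free tag, protease and remaining fusion. If this proves impractical, test both with N-terminal tags and both with C-terminal tags.
3. Titrate the old and new pairs in replicate against about 1 nM labelled 20, 40 and 60 bp duplexes, holding buffer and GC content constant. An 18 bp probe may be too short for simultaneous contacts, and longer ones also help expose interference from the dye.
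4. Work out R = KD(deletion)/KD(parent) for every condition, followed by R(tagged)/R(untagged). If that quotient differs from one beyond replicate error, the tag changes the deletion's effect, and the untagged result takes priority. Treat curves that never saturate as giving only bounds.
5. Compare oligomeric states, in case the deletion also separates subunits.
6. For any follow-up in cells, test both proteins tagged at each end in turn, or detect untagged versions by antibody. Equal expression and nuclear localization do not clear a tag.

Evidence for this artefact is narrow and its frequency is unknown, so he may yet be right. "Essential" stands if binding vanishes whatever the tagging and probe length. Weaker binding supports "contributes". For now, the figure should describe only this FLAG fusion on this probe and acknowledge possible tag interference.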